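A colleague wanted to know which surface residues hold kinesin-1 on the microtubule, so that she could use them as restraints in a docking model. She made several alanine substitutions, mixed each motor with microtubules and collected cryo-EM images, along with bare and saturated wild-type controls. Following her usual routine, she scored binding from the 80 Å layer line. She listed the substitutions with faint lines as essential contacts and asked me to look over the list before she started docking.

The list is premature, because a substitution that lets an attached head rock also dims that line. In a simple model, 15 Å of root-mean-square axial motion removes about three quarters of the intensity without releasing any motors. Her restraints could therefore include residues that merely steady the head.

She should rescore the images by how much protein lies outside the wall. That means aligning and summing undamaged segments in real space, however bare they look, and averaging each sum along its axis. With protofilament number and defocus matched, she can scale the profiles to tubulin and integrate an outer band broad enough for smeared heads. This integral, M, gives coverage as C = (M − M_bare)/(M_saturated − M_bare).

The score is not yet validated, so she should judge it against the scatter among saturated replicates. She should also confirm each proposed binding defect by co-sedimentation in the imaging buffer and nucleotide, with a tube lacking microtubules. Mutants that keep their density despite a faint line are bound but disordered, and give her no grounds to call those contacts essential.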